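Ninety minutes in formalin makes a rat's eye firm enough for the retina to lift away cleanly. An analyst measuring drugs might refuse this soak for fear of losing them. Yet pigmented eyes lose little, for reasons that remain unclear, while albino tissues lose more.

The general point is that a treatment's apparent severity is a poor guide to what remains measurable. Recovery has to be tried on material known to contain the signal.

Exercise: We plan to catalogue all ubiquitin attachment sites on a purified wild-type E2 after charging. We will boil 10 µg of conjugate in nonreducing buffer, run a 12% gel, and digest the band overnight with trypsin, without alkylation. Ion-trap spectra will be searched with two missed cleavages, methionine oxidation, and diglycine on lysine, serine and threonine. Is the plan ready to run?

Solution: One possible product is excluded from the analysis, as if preparation were certain to destroy it. An assumption like this is never corrected by the results, since nobody looks for the surviving fraction. Boiling and digestion take the place of the formalin soak, and ubiquitin on cysteine takes that of the drug. The catalogue would omit the enzyme's principal site, or misplace it on a neighbouring serine.

Thioester-linked diglycine, like the serine ester, can persist well enough for ordinary LC-MS/MS when the conjugate is abundant. Add cysteine to the 114.0429 Da search and require fragments that distinguish adjacent candidates. Test survival by charging the wild type and its active-site serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5, including no-ATP controls. Unlike drug losses from pigmented eyes, losses here may be large. For minor conjugates, denature in SDS at room temperature, and consider a short acidic digestion before dismissing lability as the reason for a missing site.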